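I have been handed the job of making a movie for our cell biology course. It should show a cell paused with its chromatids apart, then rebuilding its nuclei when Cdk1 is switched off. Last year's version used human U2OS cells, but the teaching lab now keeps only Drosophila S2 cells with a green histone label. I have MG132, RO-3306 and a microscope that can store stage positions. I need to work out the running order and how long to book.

The pause depends on the proteasome stopping after enough securin has gone for separation, while some cyclin B survives. So I need to think about when the drug takes effect. With U2OS, I could watch one cell and add MG132 at onset or a minute or two earlier. In S2 cells that would be about 30–60 minutes too late, and I would film an ordinary exit. Slow uptake is the likely reason, although that is untested.

Can I recognise a cell that will separate in three quarters of an hour? I cannot, so I must treat lots of candidates and choose my subject afterwards.

1. I will film untreated divisions to learn how long exit normally takes.
2. In a fresh, drug-free dish, I will store as many metaphase positions as fit into a five-minute circuit. I won't favour cells that look ready to go, since they would outrun the drug.
3. After one baseline circuit, I will add MG132 to 20 µM, write down the time and leave it in.
4. I will follow everything for at least an hour. The first anaphases will probably finish normally, which is no reason to abandon the dish.
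5. I will pick cells that separate about 30–60 minutes after addition and film them faster. Anything still in metaphase after that is probably stuck.
6. I will check that their chromatids stay apart and condensed, with no new nuclei, well past the control exit time. Paused cells can drift back into a metaphase-like arrangement, so I must review each entire recording.
7. After 30–60 minutes of arrest, I will add RO-3306 to 10 µM, which should prompt exit almost immediately.

Four hours should cover controls, setup and filming. The timing is based on few cells and I can't count on any particular yield, so my first booking will be a rehearsal in which I log each cell's onset time and fate. The caption should call the pause anaphase-like.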